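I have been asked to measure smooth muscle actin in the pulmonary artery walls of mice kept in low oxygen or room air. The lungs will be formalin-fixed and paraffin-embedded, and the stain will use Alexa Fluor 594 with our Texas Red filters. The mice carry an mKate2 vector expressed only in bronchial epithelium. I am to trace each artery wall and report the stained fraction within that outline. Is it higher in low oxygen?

The pairing of mKate2 with Alexa Fluor 594 makes me pause. In mouse bronchial epithelium, this reporter is still clearly fluorescent after formalin, paraffin and dewaxing, and Texas Red filters collect it along with the dye. If I were thresholding whole fields or entire airways, bright epithelial cells would be counted as actin, and I would try Alexa Fluor 647 instead.

But which pixels will I actually count? Leaving autofluorescence aside, my measured area is the stained area plus the reporter area above threshold, minus their overlap, all taken within the outline. My outlines enclose artery wall, and the reporter is confined to the bronchial lining. Both reporter terms are therefore zero. A glowing bronchus elsewhere in the picture adds nothing, so changing dyes would gain me nothing.

I will trace the walls as requested, set the background threshold on matched sections without primary antibody, and hold exposure and threshold constant across the two groups. Alexa Fluor 594 is fine for this job, and I will use it.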